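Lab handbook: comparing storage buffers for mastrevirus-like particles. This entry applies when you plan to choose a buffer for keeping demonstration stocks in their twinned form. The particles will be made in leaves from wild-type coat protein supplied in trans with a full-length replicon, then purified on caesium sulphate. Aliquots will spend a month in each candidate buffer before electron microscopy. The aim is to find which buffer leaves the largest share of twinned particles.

1. Plan to tally geminates and doubles separately. Wild-type coat proteins expressed this way make many doubles, which are two adjacent isometric shells, so a total pair count overstates the twinned share. Rebanding will not correct it, because density mainly reports composition.
2. Dialyse the peak fractions and image a portion before storage. This gives a wild-type reference for the starting mixture.
3. Prepare all grids alike, so that handling does not bias the comparison. Apply 10 μL to glow-discharged formvar/carbon for 5 minutes, wash on water three times for 15–20 seconds each, stain with 2% uranyl acetate for 15 seconds, blot and air dry.
4. Code the micrographs, because scoring is a visual judgement.
5. Record a geminate only where a straight, full-width line separates the halves. This is the essential step, as it keeps doubles from earning a buffer credit.
6. Expect both forms in the reference. An absence of straight junctions throughout calls for troubleshooting the preparation.
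7. Divide geminates by all particles scored, and adopt the buffer with the highest fraction.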